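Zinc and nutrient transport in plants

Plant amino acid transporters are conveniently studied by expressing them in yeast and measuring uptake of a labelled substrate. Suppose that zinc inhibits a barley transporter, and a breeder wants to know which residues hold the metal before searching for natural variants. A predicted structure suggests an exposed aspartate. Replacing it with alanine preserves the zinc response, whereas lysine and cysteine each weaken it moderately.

These substitutions ask different questions. Alanine removes the carboxylate and so asks whether it is needed. The others also add something: lysine brings a charge that can be felt some way off, and cysteine brings a potential new zinc ligand. Both can therefore change inhibition at a position outside the native site, and treating the results as two votes against one is a mistake.

The sound conclusion is that inhibition does not need the aspartate side chain and the prediction is suspect. Modelled loops can easily put the wrong residue beside a metal. Exclusion would be premature, however, because some sites function with one ligand missing.

To go further, inspect models of several conformations for other water-accessible candidates and replace each with alanine. Confirm surface expression and transport, then titrate zinc from submicromolar to millimolar levels alongside wild type. Once an essential ligand is found, use its mutant to define background inhibition. Seek a zinc-bound structure before assigning contacts.

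Laboratories have not all seen the same pattern, and buried or catalytic sites may differ, so check mutant behaviour against structural distances for each new protein.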